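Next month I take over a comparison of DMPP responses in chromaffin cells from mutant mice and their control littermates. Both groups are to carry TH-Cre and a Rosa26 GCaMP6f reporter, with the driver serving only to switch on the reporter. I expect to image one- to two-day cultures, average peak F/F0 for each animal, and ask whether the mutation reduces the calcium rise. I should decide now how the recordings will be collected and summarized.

In TH-Cre chromaffin cultures, response size tracks resting brightness. Cells that hardly fluoresce give a DMPP peak about one-seventh to one-eighth that of bright cells, though time to peak and half-width barely differ. Labeling is also uneven from culture to culture. If my mutant dishes happened to contain more dim cells, a simple average would fall, and I couldn't tell whether calcium was the reason.

Since the driver only has to activate the reporter, I should replace it with Sox10-Cre (Jax 25807). That gives full labeling and consistently big responses, roughly fifteenfold over baseline in normal cells.

Any TH-Cre data will be split into high and low basal fluorescence at identical settings, with counts, peaks and timing listed for each genotype. Low expression is only a candidate explanation for the dim cells. Should the result hinge on them, I'll add ionomycin and high calcium after DMPP and subtract the signal from reporter-negative cells throughout. A much smaller maximum with a similar fractional response would support that explanation.

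The main comparison will use Sox10-Cre littermates.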